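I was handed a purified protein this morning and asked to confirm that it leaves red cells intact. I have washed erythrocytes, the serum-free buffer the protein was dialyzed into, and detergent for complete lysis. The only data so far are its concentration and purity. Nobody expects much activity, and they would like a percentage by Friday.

What should count as zero? Dialysate is tempting, but cells in protein-free buffer can break down during incubation, and simply adding protein can protect them. My sample could prevent some lysis, cause some, and finish level with dialysate. I would wrongly call it inactive.

So I need wells containing bovine serum albumin in that dialysate at my sample's molarity, plus a mass-matched set if their sizes differ greatly. I'll subtract the albumin absorbance from both the sample and detergent readings, divide the first difference by the second, and multiply by 100. I'll report dialysate separately.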